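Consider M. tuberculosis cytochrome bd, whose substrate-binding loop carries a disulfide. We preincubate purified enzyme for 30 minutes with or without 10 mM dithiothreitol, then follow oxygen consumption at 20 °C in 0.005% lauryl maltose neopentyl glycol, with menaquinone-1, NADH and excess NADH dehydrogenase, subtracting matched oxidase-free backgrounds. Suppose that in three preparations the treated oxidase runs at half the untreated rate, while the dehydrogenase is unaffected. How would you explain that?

Let's put the two chambers side by side and ask what differs besides the disulfide. One has received dithiothreitol, which can reduce menaquinone and consume oxygen through redox cycling. Our matched blanks contain that chemistry too. They would cancel imperfectly if the oxidase drained the quinol pool, but excess, unaffected dehydrogenase should keep the pool largely reduced. The leftover error would have to equal half the untreated rate, which is unlikely.

What about the detergent? Both samples contain it, so it cannot create the difference by itself. Its effect might not cancel completely, since an opened loop could be floppier in a micelle than against a bilayer. To explain everything, though, a membrane would have to compensate almost entirely for the loss of a covalent link. Lauryl maltose neopentyl glycol is mild, its concentration is low, and the loop lies outside the membrane core. The size of the effect might shift in membranes, but we have no particular reason to expect it to vanish.

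So our best explanation is that dithiothreitol opens the disulfide in the quinol-binding Q-loop, loosening a structure that supports productive menaquinol binding or oxidation. A single substrate concentration cannot tell us whether Km rose or kcat fell, and half the rate could mean either fully reduced enzyme working at half speed or partial reduction with a stronger effect. A menaquinone titration and differential cysteine labeling would separate those possibilities, while recovery on reoxidation would support a reversible redox switch.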